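Read a rat spleen's CD4 stain as a T-cell count and you'll get too many. Panels borrowed from mice assume that B cells lack CD4, but in rats most B cells of the spleen's marginal zone carry it.

Smooth muscle actin misleads similarly. It identifies activated fibroblasts in injured mammalian hearts. Yet in surgically injured zebrafish hearts given an inhibitor that blocks regeneration, the additional stained cells lack a fibroblast reporter. Both markers earned their reputations in one setting and pick up other cells in the next.

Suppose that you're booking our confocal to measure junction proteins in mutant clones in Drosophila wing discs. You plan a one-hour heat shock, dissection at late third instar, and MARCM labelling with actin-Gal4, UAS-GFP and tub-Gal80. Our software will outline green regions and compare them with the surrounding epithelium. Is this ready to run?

Ask first whether the label that defines your groups has been shown to be exclusive in this material. If it hasn't, bystanders may be measured along with your targets. Green cells that retain Gal80 would be your equivalent of the rat's B cells, pulling the mutant average toward normal and perhaps making an essential gene look unimportant.

In discs this is only a suspicion. It comes from ovarian follicle cells, where the same transgenes can label non-mutant cells from stage 6 onward, probably through excess Gal4, although the leak hasn't been quantified. There, we advise scoring earlier or establishing genotype independently.

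Before your main booking, image matched discs lacking FLP, with identical age, temperature, staining and settings. They should be dark if repression holds. If they aren't, mark clones by loss of ubiquitin-driven nuclear GFP. Even then, missing signal isn't proof, since damaged follicle cells can look healthy while losing GFP and polarity proteins. Dissect gently, look for twin spots, and include identically handled tissue that cannot form clones.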